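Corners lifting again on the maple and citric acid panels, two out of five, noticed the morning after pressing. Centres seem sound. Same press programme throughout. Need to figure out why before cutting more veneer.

My best bet is low pressure at the corners, since maple is too stiff to conform easily. Before cutting more, I'd check in this order:

1. Measure corner thicknesses and cold press carbon paper in a dummy stack. Faint corners mean shimming, flatter cauls or better matched veneer.
2. If the same press position always fails, check its temperature and soak corner and centre offcuts. Cool corners that separate need longer preheating and about five more minutes' pressing.
3. Pale, bare joint faces would suggest missed binder, so spray past the edges.
4. If the lifted plies are curled, suspect moisture stress, equalise the veneer and cool panels under weight overnight.

Failing that, press 25 mm oversize and trim. If acid reaches both mating faces, even as overspray, try keeping one bare, since double coating can delaminate poplar and might affect maple too.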